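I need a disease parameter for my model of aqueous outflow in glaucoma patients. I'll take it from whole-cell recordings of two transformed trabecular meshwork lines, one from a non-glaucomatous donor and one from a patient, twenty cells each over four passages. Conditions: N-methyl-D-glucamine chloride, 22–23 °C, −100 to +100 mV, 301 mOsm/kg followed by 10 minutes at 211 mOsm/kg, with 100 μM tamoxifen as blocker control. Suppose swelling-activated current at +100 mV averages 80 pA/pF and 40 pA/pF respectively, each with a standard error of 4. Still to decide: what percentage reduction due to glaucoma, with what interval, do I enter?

A recorded cell has been transformed, grown for many generations on plastic, and removed from its usual matrix, flow and aqueous humour. It is then cooled to room temperature, bathed in sodium-free solution and dialysed by a pipette. Over ten minutes it swells under a 30% drop in osmolality, unable to recover its volume normally, and its current is read at a voltage it never reaches in the eye.

One risk is that this measures channel capacity under strong stimulation, rather than activity during outflow. Both lines receive the same treatment, and tamoxifen block would support the identification of the current, so the comparison is reasonable. Different activation speeds could contribute, but plateaus by ten minutes would dispose of that concern. Converting the current into outflow resistance would still require a separate, measured relationship.

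The decisive risk lies in the cell's earlier history. Each cell carries one donor's genotype, age and treatment history, together with one transformation and its subsequent selection. Twenty cells over four passages repeatedly sample that same history, leaving one donor per condition. A twofold difference in current density is quite plausible between two unrelated transformed lines even when neither comes from a diseased eye, so this could account for the entire effect.

The arithmetic gives a 50% reduction with a standard error of about 5.6 percentage points, or a 95% interval of roughly 39–61% if cells are independent. That interval describes only these two lines and contains no information about variation between people.

No percentage reduction due to glaucoma, and no interval for it, can be entered from these data. The model can include 50% as a labelled hypothetical scenario, within a sensitivity analysis that also covers no reduction and an increase. Estimating the disease parameter requires primary cells from several matched donors per group, with the donor as the unit of analysis.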